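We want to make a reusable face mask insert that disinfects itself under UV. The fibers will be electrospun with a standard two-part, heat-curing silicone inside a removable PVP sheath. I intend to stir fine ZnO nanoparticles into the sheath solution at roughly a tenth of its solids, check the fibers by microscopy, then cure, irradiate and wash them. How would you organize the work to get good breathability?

I'd move the ZnO to the end. With it in the sheath, expect handsome fibers under the microscope, then an almost airtight insert that has shed much of its ZnO. My bet is that the pores pinch shut, though blaming a poor cure would only be a hunch. Particles added afterward stay on better, and most mats keep their airflow. So spin with plain PVP, cure for 24 hours at 100 °C, rinse three times in ethanol, and irradiate the mat in ZnO suspended in isopropanol. Judge breathability on fully washed inserts.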